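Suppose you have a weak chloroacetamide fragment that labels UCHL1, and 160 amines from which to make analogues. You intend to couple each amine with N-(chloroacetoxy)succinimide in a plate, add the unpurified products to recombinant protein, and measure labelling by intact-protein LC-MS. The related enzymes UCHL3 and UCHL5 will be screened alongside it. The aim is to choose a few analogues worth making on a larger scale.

The most important decision is whether to quench, and it must be made for each protein. Hydroxylamine destroys leftover ester that could acylate the target, but it travels into the assay and can abolish some proteins' MS signal. Tolerance in UCHL1 would not establish tolerance in UCHL3.

Begin by incubating each enzyme under full assay conditions with four separate additions: DMSO, hydroxylamine alone, quenched amine-free reaction mixture, and unquenched amine-free mixture. Compare absolute protein signal, mass and adducts. If the signal survives hydroxylamine, you may quench. If it falls, omit the quench, provided the unquenched blank leaves most protein unmodified. Each chloroacetylation adds about 76 Da. Where neither option works, reduce the ester or purify the products.

To make the library, combine 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. Include DMSO-only and reagent-only wells. Check conversion by LC-MS after one hour. For tolerant enzymes, quench a separate aliquot just before use at the tested hydroxylamine concentration.

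Dilute the nominally 5 mM products to 50 µM with 0.5–1 µM protein in 25 mM HEPES pH 7.5, 50 mM NaCl. Measure labelling after 24 hours at 4 °C. Unquenched samples may receive up to 100 µM ester, and the reagent-only wells show how much background it causes.

A hit gives more of the expected single adduct than the purified parent at the same concentration. Reject compounds that label repeatedly, and rank only within one protein and quench condition. Confirm hits as purified compounds, then assess selectivity separately, for example by competitive profiling in lysate.

How often hydroxylamine causes trouble is unknown, and no generally safe concentration is established. Repeat the four incubations whenever the construct or buffer changes.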